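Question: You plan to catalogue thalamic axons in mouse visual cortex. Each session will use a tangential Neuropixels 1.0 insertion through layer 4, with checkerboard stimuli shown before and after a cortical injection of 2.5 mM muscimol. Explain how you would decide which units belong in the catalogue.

Model answer: A blocker is available to separate two connected sources, but inhibiting one can drag down the other. In leaves, streptomycin blocks chloroplast protein synthesis yet also slows pigment removal by an enzyme made elsewhere, possibly in response to stalled repair. Here, demanding an unchanged rate could exclude real axons as cortical.

Cortical muscimol can lower axonal firing by about 80%, for untested reasons. Because laboratories report differing results, I would check this in each session. I would seek residual firing beside nearly silent neurons, together with a second peak in the averaged waveform lasting over 1 ms across more than 10 channels. I would confirm these candidates with thalamic tetrodotoxin (100 nL, 100 µM), which should eliminate their remaining spikes.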